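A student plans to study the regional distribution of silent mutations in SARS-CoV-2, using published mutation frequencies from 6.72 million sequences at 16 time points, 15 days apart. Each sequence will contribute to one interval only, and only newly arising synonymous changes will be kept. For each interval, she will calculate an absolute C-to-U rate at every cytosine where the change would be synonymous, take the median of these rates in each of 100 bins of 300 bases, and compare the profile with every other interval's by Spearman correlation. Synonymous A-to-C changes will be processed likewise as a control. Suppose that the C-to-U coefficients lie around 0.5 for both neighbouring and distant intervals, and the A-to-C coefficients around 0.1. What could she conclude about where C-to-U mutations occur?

If she reported stable regional preferences and proved wrong despite a quiet control, the cause would have to be something that repeats in every interval and affects C-to-U more visibly than A-to-C.

Binning is the first place I would look. Summed counts would make cytosine-rich bins rank high every time, even if all cytosines mutated equally. However, she takes the median of per-site rates at eligible cytosines, which removes that dependence. Bins with few sites will have noisier medians, and perhaps a slight bias, but that is very unlikely to give correlations of 0.5 across 100 bins. Binning can reveal persistent differences between sites, but it does not make independent noise repeat.

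The next candidate is the same signal being counted repeatedly, through inheritance or recurrent sequencing errors. Her intervals share no sequences, and she keeps only newly arising changes. Leftover lineage effects should also make neighbouring intervals more alike than distant ones, which they are not. Recurrent errors could persist, but they would have to affect a good fraction of the sites in many bins to drive the medians, and a scattering of troublesome positions would not do that.

The control itself has a real limit. A-to-C changes are much rarer, so even with roughly 420,000 sequences per interval, many bin medians may be zero or dominated by counting noise. That could give 0.1 even if A-to-C had regional preferences too, although it takes nothing away from the C-to-U correlation.

She can conclude that synonymous C-to-U changes have a moderately reproducible regional pattern at the 300-base scale, stable over the roughly seven and a half months sampled. The analysis does not identify the cause, such as sequence context, RNA structure or editing. To claim that the pattern is stronger than for A-to-C, she should first thin the C-to-U events to comparable counts.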